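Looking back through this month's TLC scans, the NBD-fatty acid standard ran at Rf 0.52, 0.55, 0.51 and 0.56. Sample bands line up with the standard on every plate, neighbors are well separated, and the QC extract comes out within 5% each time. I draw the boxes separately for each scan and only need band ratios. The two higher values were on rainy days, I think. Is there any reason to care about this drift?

No, a spread of 0.51 to 0.56 is ordinary for TLC plates run on different days. Your samples match the standard on the same plate, the bands are resolved, and you draw the boxes afresh, so their absolute position doesn't enter into the ratios. The QC staying within 5% shows that the measurement you need is stable.

The rain could well explain it, since silica takes up moisture and then holds lipids less tightly. Carry on as you are, with the standard and QC on each plate. If bands ever start to crowd in humid weather, dry the plates at about 110 °C for 30 minutes and cool them in a desiccator before spotting.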